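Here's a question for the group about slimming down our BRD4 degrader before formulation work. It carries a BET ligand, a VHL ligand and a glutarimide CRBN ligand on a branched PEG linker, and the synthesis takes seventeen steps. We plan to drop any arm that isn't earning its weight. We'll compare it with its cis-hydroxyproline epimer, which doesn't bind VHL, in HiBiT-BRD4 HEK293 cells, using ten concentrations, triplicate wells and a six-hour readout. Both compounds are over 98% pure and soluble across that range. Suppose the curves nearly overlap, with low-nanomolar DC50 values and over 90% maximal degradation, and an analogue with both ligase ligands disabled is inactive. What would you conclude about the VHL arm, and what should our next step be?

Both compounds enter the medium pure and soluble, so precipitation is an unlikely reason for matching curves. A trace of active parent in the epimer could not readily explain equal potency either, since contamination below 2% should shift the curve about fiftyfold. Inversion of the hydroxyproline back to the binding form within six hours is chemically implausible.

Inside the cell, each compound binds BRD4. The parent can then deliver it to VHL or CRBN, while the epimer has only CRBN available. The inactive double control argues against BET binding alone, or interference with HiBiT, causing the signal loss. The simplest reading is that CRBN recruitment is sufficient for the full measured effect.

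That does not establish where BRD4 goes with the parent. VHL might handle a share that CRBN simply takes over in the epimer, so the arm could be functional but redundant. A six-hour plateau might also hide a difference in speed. Would a potency benefit at least have shown up at the low doses? Only if equal doses in the well give equal amounts inside the cell, and we haven't measured that. These are diastereomers, which can differ in shape, exposed polarity and transport. An epimer that degrades less efficiently but accumulates better could land on the parent's curve.

So CRBN is sufficient for the epimer at whatever exposure it achieves, while the parent might depend heavily on VHL. Nothing here establishes such an exposure difference or gives its size. Comparing CRBN engagement in live and lysed cells would reveal it, since both compounds bind that ligase. Equal binding in lysate with stronger engagement by the epimer in live cells would point to better access.

The decision itself needs no new synthesis, because we can remove VHL from the cells and leave the compound alone.

My conclusion is that we don't yet know what the VHL arm contributes. We should measure the parent's dose response over time in VHL-knockout cells beside matched wild-type cells, with that engagement assay as a supporting check. Slower or weaker degradation would show that the arm earns its place. I am confident this test should come before any trimming, though its outcome is open.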